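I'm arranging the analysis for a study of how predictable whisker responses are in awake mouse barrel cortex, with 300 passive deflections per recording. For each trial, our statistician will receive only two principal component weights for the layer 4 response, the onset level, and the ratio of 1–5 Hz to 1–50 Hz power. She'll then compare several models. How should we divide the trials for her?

Before dividing them, consider that your export fixes a choice made for another kind of recording. Once data are reduced that way, nobody downstream can retrieve what was dropped. The 1–5 Hz band comes from anesthesia and loses information in awake mice, probably because their states also differ at higher frequencies. All her models would understate predictability, perhaps by a third.

She needs to fit the band for each recording, so send each trial's 1–50 Hz spectrum from the two seconds before onset. Reserve 90 trials for testing. On the other 210, have her use five-fold cross-validation to choose among several lower limits starting at 1 Hz and upper limits from 5 to at least 40 Hz. She should then score both the chosen band and 1–5 Hz on the reserved trials, reporting each result with its band.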